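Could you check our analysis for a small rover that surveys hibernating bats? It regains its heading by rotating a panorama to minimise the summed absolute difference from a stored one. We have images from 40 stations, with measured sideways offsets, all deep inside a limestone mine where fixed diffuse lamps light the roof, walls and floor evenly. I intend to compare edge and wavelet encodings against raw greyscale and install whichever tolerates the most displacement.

Raw greyscale is a fair baseline for these images. It becomes unfair outdoors under a bright sky, where large differences between sky and vegetation can dominate the sum. Edges and wavelet details turn uniform sky into zeros, so they can win there simply by removing it. Your panoramas show evenly lit rock in every direction. There is no sky to remove, and you can go ahead as planned.

1. Convert stored and displaced views to greyscale in the same way, and prepare copies at 0.5, 1, 2 and 4°/px.
2. At each resolution, keep the raw intensities, compute Canny edges, and take the magnitudes of first-level vertical Haar details. Try horizontal details at the coarse settings too.
3. For each encoding, rotate the displaced view through a full circle, sum the absolute differences from the stored view at every step, and take the rotation with the smallest sum.
4. Compare that estimate with the true heading, and call an error above 22.5° a failure. Report the offset at which 10% of stations fail, which is four of your 40. Check that stricter and looser error limits give the same order.
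5. Repeat with the camera pitched and rolled by 5° and 10°, as it might be on rubble, and with an object blocking part of the view. The best encoding on a level floor may lose when tilted.
6. Choose the encoding and resolution that hold up under the conditions the rover will meet.

If edges or wavelets beat raw greyscale, you can credit the encoding. If pixels do equally well, keep them and save the computation. Evidence on rankings in enclosed spaces is thin, and this test assumes the correct stored view is known, so confirm your choice by driving a whole route.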